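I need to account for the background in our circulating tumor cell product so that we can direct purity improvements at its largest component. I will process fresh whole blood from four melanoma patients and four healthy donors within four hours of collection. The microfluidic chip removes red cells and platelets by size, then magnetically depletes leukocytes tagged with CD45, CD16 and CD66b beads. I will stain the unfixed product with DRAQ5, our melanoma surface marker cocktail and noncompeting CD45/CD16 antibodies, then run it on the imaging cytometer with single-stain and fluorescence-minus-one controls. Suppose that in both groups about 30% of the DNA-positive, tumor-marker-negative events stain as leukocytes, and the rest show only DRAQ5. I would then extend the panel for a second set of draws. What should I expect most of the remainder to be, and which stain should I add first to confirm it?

Healthy donors have the same unexplained fraction as patients, so I can set aside marker-negative melanoma cells as its main source. I need something from ordinary blood, or made during processing, that contains DNA, is retained by size and escapes the beads. Platelets and reticulocytes lack nuclei and should mostly leave at the first stage.

Could these be intact leukocytes that stain poorly? Depletion favors cells with little antigen, but my detection antibodies do not share the beads' epitopes, and the fluorescence-minus-one controls should help resolve dim CD45. Granulocytes low in CD16 should still be caught through CD66b. I expect some such cells, but probably not 70% of the background.

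Erythroblasts and endothelial cells would escape the beads, so their abundance matters. Blood contains about five million leukocytes per milliliter. If depletion left only one in ten thousand, I would have 500 stained leukocytes and nearly 1,200 unexplained events per milliliter. That is a lot to ask of cell types so scarce in healthy adults, although enrichment makes erythroblasts a serious alternative.

The same number requires only about one leukocyte in four thousand to lose its plasma membrane. Fresh blood limits deterioration, but cannot exclude damage that rare, and the mixing and flow used to remove leukocytes can themselves rupture a few. A freed nucleus can remain large enough to follow the nucleated cells while losing the antigens needed for both capture and identification. DRAQ5 stains it whether or not a cell surrounds it. If I mistook these events for another lineage, I would add depletion antibodies that had nothing to bind.

I therefore expect mostly bare nuclei and badly damaged leukocytes, with moderate confidence. Since the product is unfixed, I will first add a membrane-impermeant DNA dye such as SYTOX Blue, checking it alongside DRAQ5 in a permeabilized aliquot. Dye exclusion would prove me wrong, while positive nuclei with little or no cytoplasm in brightfield would direct my effort toward gentler handling and debris removal.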